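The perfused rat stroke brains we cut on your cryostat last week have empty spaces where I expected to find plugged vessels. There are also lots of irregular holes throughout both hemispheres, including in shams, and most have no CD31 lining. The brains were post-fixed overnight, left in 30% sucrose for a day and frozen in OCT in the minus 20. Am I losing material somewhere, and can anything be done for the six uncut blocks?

This sounds like ice crystal damage. Irregular, unlined holes that also appear in shams are typical of slow freezing at minus 20, and one day in sucrose is rarely enough for a whole rat brain. Empty spaces that do have CD31 lining are probably flushed vessels, although plugs can also drop out during staining.

Existing holes are permanent, but the six blocks may still be usable:

1. Cut one at 30 to 40 µm onto charged slides, dry well and inspect before and after gentle staining. Holes present immediately support freezing damage, while plugs that disappear indicate staining losses.
2. If it cuts badly, thaw it in cold sucrose, remove the OCT, leave it in 30% sucrose until it sinks and refreeze rapidly. Treat the other five only if sectioning improves, and store them at minus 80 meanwhile.
3. Stain for fibrin and platelets alongside CD31, scoring only intact regions. If few remain, you will need new tissue for quantification.

Next time, use 15% and then 30% sucrose until the brains sink, often three days or more, or cut 3 to 4 mm slabs to speed things up. Freeze in isopentane cooled on dry ice to about minus 45. Immersion-fix slabs from a couple of unperfused stroke and sham brains too, to check whether perfusion is removing plugs.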